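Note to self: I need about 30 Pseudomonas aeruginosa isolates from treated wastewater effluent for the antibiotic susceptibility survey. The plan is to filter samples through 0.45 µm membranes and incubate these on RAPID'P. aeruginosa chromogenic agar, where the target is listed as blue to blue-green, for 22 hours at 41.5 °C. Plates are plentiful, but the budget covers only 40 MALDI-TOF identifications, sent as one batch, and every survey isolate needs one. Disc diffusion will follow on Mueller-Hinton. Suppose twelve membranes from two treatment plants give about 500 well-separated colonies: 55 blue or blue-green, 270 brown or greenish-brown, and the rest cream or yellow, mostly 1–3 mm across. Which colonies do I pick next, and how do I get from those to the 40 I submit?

There are 55 blue or blue-green colonies for 40 slots, so the easy move is to submit only those. Getting 30 isolates would then require three quarters to be correct, with no second batch to repair a shortfall.

That colour rule is meant for drinking and similarly clean waters, where few competitors reach the membrane. Effluent carries a much wider flora, and other organisms that survive selection may cleave the chromogen too. Meanwhile, P. aeruginosa makes its own green, yellow and brown pigments, which could mask the blue. So the blue colonies may include many impostors, and the 270 brown or greenish-brown ones may hold much of the target. Neither is established, but colour alone seems too weak to spend the budget on.

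The temperature worries me less, because P. aeruginosa grows well at 41.5 °C, although so do many faecal organisms. Colonies of 1–3 mm suggest that 22 hours was enough, and good separation makes colour spreading from neighbours unlikely. Cream and yellow colonies show neither the expected reaction nor dark pigment, so they are the poorest prospects and can be left.

Since plates are plentiful, the sorting can happen before identification. Subculture on cetrimide should suppress most competitors and encourage recognisable pigments, while an oxidase test cheaply removes enteric survivors. That costs a couple of days, and disc diffusion needs pure cultures anyway.

Pick all 55 blue or blue-green colonies and about 60 brown or greenish-brown ones, spread across both plants and all twelve membranes, recording origin and colour. Streak them on cetrimide, then test oxidase from a fresh nonselective subculture of those that grow. Choose the 40 from isolates passing both checks, whatever their original colour, favouring those with typical green or fluorescent pigment on cetrimide and taking roughly three or four per membrane to limit repeated clones. I am unsure which original colour will supply more of them, but fairly confident that this will deliver about 30 confirmed isolates.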